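What else did you break? Strip the aromatic residues from the floppy regions of the protein TDP43, and it loses both droplet formation and much splicing activity. Droplets look essential, until you change just the phenylalanines and find splicing largely intact without them.

Or mutate a bacterial small RNA to break one contact with its target. The same bases may make a second contact, so repairing the first fails to restore regulation. The wrong conclusion differs, but both alterations reach beyond their aim.

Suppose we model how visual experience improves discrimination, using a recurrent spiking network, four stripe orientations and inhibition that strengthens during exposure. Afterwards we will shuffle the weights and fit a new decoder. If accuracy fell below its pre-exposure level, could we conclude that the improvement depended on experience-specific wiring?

We could not. Shuffling is our mutation, and wiring its intended target. The extra casualty is probably stable firing, because busy neurons can lose the inhibition fitted to them. Falling below the starting accuracy warns of just such damage, which we would be mistaking for lost knowledge.

The collapse shows only that those weight values need their arrangement. To test whether learning connections was necessary, build a network that has never been trained. Draw from the initial distribution, scale inhibition to the final excitation/inhibition balance, and freeze it. Check for similar firing statistics and fit its own decoder. It can recover nearly all the improvement, and if yours does, balance suffices.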